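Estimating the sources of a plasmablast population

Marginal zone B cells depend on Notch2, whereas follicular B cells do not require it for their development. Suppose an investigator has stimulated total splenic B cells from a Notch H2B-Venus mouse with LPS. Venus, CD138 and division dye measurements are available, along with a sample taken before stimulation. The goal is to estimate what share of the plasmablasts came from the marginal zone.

Assigning bright plasmablasts to the marginal zone is likely to undercount its contribution, even after correction for division. Although this subset contains the brightest B cells, about half its members are dimmer than a typical follicular cell. These retain high Hes1 and express more Ki-67, Irf4 and Blimp1, so a brightness rule misses the very founders that seem most ready to respond. Moreover, among cells that have divided equally often, those with more CD138 are more frequently reporter-low.

Begin by checking both features. Divide the starting marginal zone histogram at its valley and note the dim share. Then tabulate Venus-low frequency by CD138 level within each generation. A large dim share or an upward trend means that Venus should not be used to assign ancestry.

Instead, sort follicular, bright marginal zone and dim marginal zone founders, and culture each separately. Weight each group's plasmablast yield per founder by its starting frequency, then divide the marginal zone total by the overall total. This assumes similar behavior alone and in mixture. The reporter observations are correlative and come from one mouse line, so their magnitude needs local confirmation.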